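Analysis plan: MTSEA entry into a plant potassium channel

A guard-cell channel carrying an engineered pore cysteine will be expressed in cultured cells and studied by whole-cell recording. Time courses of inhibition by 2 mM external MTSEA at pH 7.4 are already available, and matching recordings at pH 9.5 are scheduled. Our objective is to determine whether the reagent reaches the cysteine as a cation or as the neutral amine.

Such time courses arise as reagent reaches the site, the cysteine becomes available, and a disulfide forms. If exposure is slow, millimolar reagent can drive modification close to its maximal rate. Losing nine tenths of the active species may then only halve the rate, and additional thiolate may scarcely help. A pH comparison alone could therefore wrongly exclude the cation.

We will record at both 2 and 0.1 mM at each pH. Reagent-free sweeps will track rundown, inhibition will be read after washout, and intracellular cysteine will scavenge reagent crossing the membrane.

Using each final solution's measured pH, we will calculate the charged fraction as 1/(1 + 10^(pH − 8.5)), with the remainder neutral. For each species, we will fit the time constant against inverse concentration with an unconstrained intercept, which estimates the minimum time constant.

We will favor the species that puts all four conditions on one rising line in the correct rank order, since the most dilute point can dominate a fit. Support for saturation is narrow, and a negligible intercept will justify bimolecular scaling. If neither species fits, we will examine cysteine ionization, hydrolysis and pH-dependent gating.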